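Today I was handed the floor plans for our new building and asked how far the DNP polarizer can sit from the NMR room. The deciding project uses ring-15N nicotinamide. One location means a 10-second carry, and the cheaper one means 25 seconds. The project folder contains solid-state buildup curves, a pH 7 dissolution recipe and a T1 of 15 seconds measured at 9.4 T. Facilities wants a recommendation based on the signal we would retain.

Putting 15 s into exp(−t/T1) predicts that about a half or a fifth survives, but that lifetime does not apply in a corridor. At low field and pH 7, I should assume something like 2.5 s. That leaves about 2% from the nearer room and effectively nothing from the other.

So I need to settle the solvent before choosing a room. I will use plain water with 40 mM Tris, 0.2 g/L EDTA and around 0.15 M NaOH, set to pH 13, and check that samples emerge at pH 12–13. I will not settle for mildly basic buffer, because the lifetime grows long after the pKa of 3.35 is passed. I need not budget for a magnetic carrier or protective additive. D2O is also out, since it fails at neutrality and does worse in base.

The low-field estimate is indirect, and other groups' experience is mixed. I will therefore try both carry times at both pH values, normalize to solid-state signal, and base my recommendation on what actually arrives.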